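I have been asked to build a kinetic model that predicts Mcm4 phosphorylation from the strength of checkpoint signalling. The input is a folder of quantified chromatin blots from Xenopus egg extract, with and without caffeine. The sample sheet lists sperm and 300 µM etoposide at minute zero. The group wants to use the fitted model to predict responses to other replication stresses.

Most people would fit the caffeine-reversible drop with Cdc7 held constant. But etoposide at minute zero traps topoisomerase II on decondensing sperm, leaving undersized nuclei short of Cdc7, checkpoint or no checkpoint. Since Cdc7 normally has capacity to spare, the drop probably requires that shortage together with checkpoint-driven dephosphorylation. My model would overpredict other stresses.

I'll request data with etoposide added around 30 minutes, after nuclei form, and fit those. Laboratories disagree here, so I'll also check nuclear size and Cdc7 under both schedules, with and without caffeine.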